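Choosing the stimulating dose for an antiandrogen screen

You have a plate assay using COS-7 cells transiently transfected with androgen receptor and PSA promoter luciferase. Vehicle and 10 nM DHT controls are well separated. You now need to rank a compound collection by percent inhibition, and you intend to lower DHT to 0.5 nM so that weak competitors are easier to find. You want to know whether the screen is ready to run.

Measure induction at the proposed dose before committing any compounds, and expect to need either more DHT or another reporter. Tight receptor binding does not guarantee a signal at 0.5 nM. The PSA promoter can be nearly inactive even at 1 nM in COS-7 cells, with most of its response appearing steeply above that. You would have almost nothing to inhibit, and the ranking would mostly reflect noise. Experience differs between labs, so let your own titration decide.

Run vehicle and 0.1, 0.5, 1, 2, 3, 5, 10, 30 and 100 nM DHT under screening conditions. Fit a Hill curve with an unconstrained slope, and select a submaximal dose that stands well clear of vehicle. For PSA, this will probably be several nanomolar or more. If hormone must stay low, titrate a reporter with two response elements and a TATA box, which typically gives ample signal at 1 nM.

Only then calculate inhibition as 100 × (DHT alone − DHT with compound) / (DHT alone − vehicle). Recheck that denominator whenever cells, serum or receptor levels change.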